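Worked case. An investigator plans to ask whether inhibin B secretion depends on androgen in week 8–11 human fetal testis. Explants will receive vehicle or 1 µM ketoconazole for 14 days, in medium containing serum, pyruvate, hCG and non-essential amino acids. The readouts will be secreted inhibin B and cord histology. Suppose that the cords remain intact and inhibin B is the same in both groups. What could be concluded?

Begin by asking whether the intended depletion would have taken place. Both groups are exposed to a signal that promotes synthesis of the substance being withdrawn. Since a partial inhibitor leaves some machinery working, such a signal may replenish the supply, and everything downstream would then look undisturbed.

The signal in this medium is hCG. It can prevent ketoconazole from significantly lowering androgens, probably by counteracting the incomplete block. Unchanged inhibin B could thus mean either that androgen is dispensable or that it was never lacking. Intact cords cannot distinguish these readings, and claiming independence risks a false negative. Because laboratories have had differing results, masking must be checked too.

The experiment should be run with hCG excluded from the base medium and given, at 1 IU/mL, only to a separate stimulation arm. Pool the medium from each 48-hour change and measure testosterone and androstenedione by LC-MS/MS against vehicle from the same fetus. At these ages, expect testosterone to fall by roughly 40–70%. To learn whether hCG explains the supposed result, compare vehicle and ketoconazole in both its presence and its absence, and interpret inhibin B only where androgen has demonstrably fallen.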